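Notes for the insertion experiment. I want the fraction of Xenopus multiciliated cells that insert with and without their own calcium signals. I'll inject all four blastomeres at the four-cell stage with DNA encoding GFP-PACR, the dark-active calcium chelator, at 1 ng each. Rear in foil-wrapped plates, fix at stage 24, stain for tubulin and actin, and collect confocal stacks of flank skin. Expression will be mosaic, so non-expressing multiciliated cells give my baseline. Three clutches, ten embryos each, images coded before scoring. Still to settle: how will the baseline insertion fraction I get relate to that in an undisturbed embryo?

The obvious reading is that GFP-negative cells make no chelator, so they should insert as they would in an undisturbed embryo, where the great majority have reached the surface by stage 24.

Could the injection itself interfere? Any burden from the bulky fusion protein falls mainly on expressing cells, so it would affect the test group more than the baseline. The DNA dose is different. Plasmid is usually injected at roughly 25 to 100 pg per blastomere, and toxicity becomes common at a few hundred picograms per embryo. I have planned 4 ng per embryo, an amount more suited to mRNA. That is likely to cause cell death, abnormal gastrulation and delayed development. GFP-negative cells can still carry plasmid, and they must insert into the same damaged epithelium, so the internal comparison would hide harm that both groups share.

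I'll titrate down, starting at about 25 to 50 pg per blastomere, and score uninjected siblings from each clutch. Matched DNA encoding a calcium-binding-deficient version, or at least GFP alone, will show what expression does without chelation. If negative cells match the uninjected siblings at the lower dose, I can use them as the baseline.

At 1 ng per blastomere, the obvious reading does not hold. I should expect a baseline that is lower and more variable than in undisturbed embryos, and many embryos may be too abnormal to score.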